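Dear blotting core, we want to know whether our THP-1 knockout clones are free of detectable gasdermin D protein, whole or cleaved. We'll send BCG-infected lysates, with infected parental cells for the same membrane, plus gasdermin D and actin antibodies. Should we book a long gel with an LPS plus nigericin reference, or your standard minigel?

A failed antibody could mimic a knockout, but your parental lane would expose that. A subtler issue is that similarly sized molecules can merge and be read as one. Mycobacteria-infected THP-1 cells can produce two gasdermin D bands near 30 kDa, of which only the upper matches the pore-forming fragment, so pooling them overstates activation.

That matters only when the conclusion depends on which fragment is present. Your parental lane may well contain both, but both come from gasdermin D, and either one would disqualify a clone, as would the full-length protein. Separating them cannot change your decision. Book the standard minigel, and keep the clones that show normal actin and no gasdermin D signal.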